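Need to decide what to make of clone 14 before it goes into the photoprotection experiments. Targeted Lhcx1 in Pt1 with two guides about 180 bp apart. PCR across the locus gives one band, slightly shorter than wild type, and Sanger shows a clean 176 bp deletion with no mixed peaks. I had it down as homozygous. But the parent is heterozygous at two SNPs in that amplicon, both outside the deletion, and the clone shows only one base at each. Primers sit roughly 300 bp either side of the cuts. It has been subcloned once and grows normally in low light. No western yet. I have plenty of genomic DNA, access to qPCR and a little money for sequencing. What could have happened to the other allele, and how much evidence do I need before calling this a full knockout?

Don't call it homozygous yet. Losing both SNPs means either that the second allele was repaired by copying the edited one, which is well known in Phaeodactylum, or that it no longer amplifies because of a larger deletion, insertion or rearrangement. Copying gives a true knockout, whereas a hidden allele could still be functional or have lost neighbouring genes.

Start with genomic qPCR against the parent, normalised to a two-copy locus. Put one amplicon inside the 176 bp deletion and one in the retained sequence on each side, checking specificity against the other Lhcx genes. The internal one should be absent, and any real signal means that sequence survives somewhere. Two flanking copies suggest copying, while one indicates a larger deletion. Then amplify 5 to 10 kb across the locus and have it nanopore sequenced to look for insertions and see where heterozygosity returns. If that's inconclusive, use whole-genome sequencing or another clone.

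I'd call it a full knockout once both alleles are accounted for and a western shows no Lhcx1, as a 176 bp coding deletion should shift the frame. Low-light cells should also show much reduced NPQ, and normal growth tells you little. Because loss of heterozygosity can extend well beyond the gene, include an independent knockout or a complemented line in the photoprotection experiments.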